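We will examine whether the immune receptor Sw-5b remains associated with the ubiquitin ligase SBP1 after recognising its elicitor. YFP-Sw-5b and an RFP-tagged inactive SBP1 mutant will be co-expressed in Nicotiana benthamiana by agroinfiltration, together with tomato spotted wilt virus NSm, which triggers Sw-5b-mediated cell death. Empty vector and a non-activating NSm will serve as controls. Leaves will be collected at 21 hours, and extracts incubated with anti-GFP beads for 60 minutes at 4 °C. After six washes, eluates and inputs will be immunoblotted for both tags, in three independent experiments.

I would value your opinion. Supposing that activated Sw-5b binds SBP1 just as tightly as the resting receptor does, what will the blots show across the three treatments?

My first concern is that activating NSm starts a death programme, which could reduce RFP-SBP1 through slower translation or proteolysis and weaken its co-precipitation at unchanged affinity. Halving that signal would take roughly a halving of available SBP1, or more if binding is near saturation. At 21 hours, though, the proteins have only recently begun to accumulate, and collapse generally comes later. I expect little loss from intact tissue, and the inputs would reveal a large one.

Next I ask what else each component does. Agrobacterium and infiltration stimulate basal defence, but the empty vector matches that, and non-activating NSm matches the burden of making a movement protein. Inactive SBP1 should not degrade the receptor and may shield it from endogenous ligases. Activation could still shift receptor abundance, so I would compare SBP1 with the amount of receptor captured. Extraction dilutes the complexes, and the cold hour and six washes let some dissociate, but equally stable complexes should suffer similar losses.

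Could the tags or beads supply a constant signal of their own? Anti-GFP captures YFP but does not normally recognise coral-derived RFPs, and the two tags have little affinity for each other. Mutant SBP1 could stick to the beads or tube, although it would have to survive six washes in quantity to mimic binding. A free-YFP sample would check this, since all three planned treatments contain the bait.

I expect both fusions in all three inputs, YFP-Sw-5b in every eluate, and an RFP-SBP1 band of similar strength relative to recovered receptor with empty vector, non-activating NSm and activating NSm. Raw intensities may vary somewhat, but activation should cause no selective loss of SBP1. The 21-hour harvest is reasonable as planned.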